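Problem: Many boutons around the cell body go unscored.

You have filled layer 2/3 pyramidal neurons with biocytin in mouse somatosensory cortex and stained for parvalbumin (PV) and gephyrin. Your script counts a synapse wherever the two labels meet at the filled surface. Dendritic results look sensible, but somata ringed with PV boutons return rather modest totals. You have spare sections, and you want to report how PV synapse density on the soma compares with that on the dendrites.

Likely cause: The script rejects real synapses that have no detectable gephyrin. Expect it to lose a fifth to a third on somata and only about a tenth on dendrites, which lowers the soma/dendrite ratio by roughly 10–25%. It also favors large boutons.

Remedy: Let a receptor subunit decide what counts.

1. Stain spare sections for GABA-A receptor α1 and either synapsin or VGAT, alongside PV and the fill.
2. Accept a PV bouton if it touches the cell, contains the presynaptic marker, and apposes an α1 punctum on that cell's surface in 3D. Begin with a maximum edge-to-edge gap of 0.15 µm.
3. Choose size and intensity thresholds against background, and confirm that your conclusion holds as you vary them.
4. If you keep gephyrin, record it only after scoring. Its absence must never disqualify a contact.
5. Shift the α1 channel and rescore to estimate chance appositions.
6. Identify a subset of synapses independently of α1, ideally by electron microscopy. Measure the fraction your rule detects separately for soma and dendrites.
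7. For each compartment, calculate corrected count = (scored count − false positives)/detection rate. Divide by surface area to obtain density.
8. Report total and receptor-confirmed contacts for every cell and compartment. If they support different conclusions, marker coverage may be responsible.

What will not help: Higher resolution cannot recover synapses that the rule itself excludes, and gephyrin intrabodies also leave many somatic boutons unmatched. Do not borrow a correction factor, because the missing fraction varies widely between cells.

Cautions: The expected losses rest on few mice and partly on layer 5. The completeness of α1 labeling is unmeasured, so step 6 is needed to validate your confocal counts. Consider γ2 if subunit composition varies among your cells.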